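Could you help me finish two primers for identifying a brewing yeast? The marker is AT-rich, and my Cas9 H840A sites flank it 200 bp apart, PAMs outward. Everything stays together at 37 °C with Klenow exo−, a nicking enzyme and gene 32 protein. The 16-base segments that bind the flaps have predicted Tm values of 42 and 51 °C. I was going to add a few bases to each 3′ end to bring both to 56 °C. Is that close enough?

Leave the flap segments unbalanced, since both are adequate. What needs calculating is the added portion by itself. Extend each primer inward past the protospacer until that portion has a nearest-neighbor Tm above 50 °C, an empirical threshold that may take about 25 bases in AT-rich DNA. Klenow apparently cannot push the far Cas9 off, so its first product stops short of the other flap sequence. Only your added bases can anneal to it, and gene 32 protein loosens their hold. With just a few, copying is unlikely to become exponential.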